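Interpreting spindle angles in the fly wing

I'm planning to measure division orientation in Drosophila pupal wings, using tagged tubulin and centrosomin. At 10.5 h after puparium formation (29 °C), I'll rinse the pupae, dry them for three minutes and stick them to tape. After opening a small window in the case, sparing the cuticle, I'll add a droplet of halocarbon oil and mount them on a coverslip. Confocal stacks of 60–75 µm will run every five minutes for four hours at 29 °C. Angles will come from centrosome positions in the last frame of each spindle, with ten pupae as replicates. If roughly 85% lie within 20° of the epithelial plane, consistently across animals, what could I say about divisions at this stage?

Let's walk through what touches the pupa. The rinse, brief drying and tape act on the outer case. The window could admit damage or dehydration, but we spare the cuticle, and halocarbon oil limits evaporation while passing oxygen. The coverslip could flatten the wing, though the remaining case supports the animal. Scanning could injure cells, but one stack every five minutes is moderate. To manufacture our result, these steps would have to align spindles similarly in ten animals, whereas injury would more likely stall or disorder mitosis. Continued divisions with stable angles throughout the movies would make that concern small.

The tags and optics could also affect our angles. Tagged tubulin and centrosomin are normally well tolerated, while axial blur and refractive mismatch might shift near-planar readings by roughly a few degrees. Random three-dimensional orientations would put only about 34% within 20° of the plane, so such errors cannot plausibly produce 85%.

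We can say that divisions in the imaged wing region, about 10.5–14.5 h after puparium formation at 29 °C, are predominantly oriented in the epithelial plane. Because we use each spindle's last frame, this describes late orientation, leaving earlier rotation and direction within the plane open.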